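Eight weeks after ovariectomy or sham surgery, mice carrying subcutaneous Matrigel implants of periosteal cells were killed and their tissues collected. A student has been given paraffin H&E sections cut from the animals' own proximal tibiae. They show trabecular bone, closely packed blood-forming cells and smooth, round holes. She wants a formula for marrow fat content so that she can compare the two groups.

Start from what could have occupied each hole in life. Within a Matrigel graft, the answer could be lipid or surviving gel, and perilipin with a frozen-section lipid stain would be needed to decide. These sections come from the tibia, where no gel was placed. Its cavity is native marrow, so the ordinary reading of the holes as adipocytes applies.

A mature adipocyte consists almost entirely of one droplet. Solvents remove that droplet while leaving its outline, which makes hole area a good approximation of cell area. In representative sections, a component's share of area estimates its share of volume. Therefore:

Marrow adiposity = total adipocyte profile area / (region area − bone area).

The student should place a region of fixed size at a consistent distance below the growth plate and trace the holes on coded slides. She should skip tears and endothelium-lined vessels as usual. Pooling several spaced sections gives one value per mouse, and those values can be compared between the surgical groups. The H&E slides are sufficient for this purpose.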